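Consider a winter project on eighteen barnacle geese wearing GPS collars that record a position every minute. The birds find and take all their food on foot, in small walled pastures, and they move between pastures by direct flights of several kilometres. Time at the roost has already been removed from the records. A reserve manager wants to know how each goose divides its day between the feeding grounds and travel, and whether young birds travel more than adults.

Before choosing a model, ask whether any searching could resemble travel. When animals search both tightly within patches and loosely around them, a pooled hidden Markov model with one search state can assign the looser movement to transit. The loss varies among individuals, so their budgets must then be checked against a model with focused search, broad search and transit.

These geese, however, search only on foot. Even a widely wandering walker is far slower than a flying bird, so its steps will not be absorbed into transit. The ordinary two-state model is appropriate.

Calculate step lengths and turning angles, and fit one model to all the birds, using gamma steps and wrapped Cauchy angles with mean zero. Try about 25 plausible sets of starting values and retain the highest likelihood. Decode the tracks and map them to confirm that transit matches the flights. Then divide each bird's transit intervals by its total, and compare age groups with birds as replicates. Describe the remaining time as putative foraging, because geese also rest and preen in pastures.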